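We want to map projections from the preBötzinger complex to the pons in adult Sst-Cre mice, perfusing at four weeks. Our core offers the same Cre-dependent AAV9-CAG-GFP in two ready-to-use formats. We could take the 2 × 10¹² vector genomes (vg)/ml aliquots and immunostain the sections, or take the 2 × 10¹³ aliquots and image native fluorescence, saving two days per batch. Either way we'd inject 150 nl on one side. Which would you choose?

Both routes buy signal, but one does it in fixed tissue and the other inside a living control center. Extra effort on a slide can't hurt the animal. Extra dose has to be tolerated every day until the endpoint, and an uneventful first week is no assurance about the third.

Your control center generates the breathing rhythm, and the stronger aliquot would give it 3 × 10⁹ vg instead of 3 × 10⁸. By the time any late illness showed, you might have injected the whole cohort, risking those mice and a month's work to save two days.

The preBötzinger complex lies in the ventrolateral medulla, where AAV has been reported to cause sudden toxicity two to three weeks after injection. The warning comes from tracing the adjacent nucleus ambiguus, and no cause has been identified. There, diluting AAV9-CAG reporters about tenfold to 1–2 × 10¹² vg/ml and injecting 50 nl at each of three sites reportedly avoids it, yet fills axons as far away as the cardiac ganglia.

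I'd take the weaker aliquots and stain. Your 150 nl then matches that total dose, though you should fit the placement to your smaller target. Since neither tolerance nor sensitivity is established for your neurons, run a few mice to four weeks first. Set humane endpoints, watch weight, breathing and activity daily, and confirm that you can see pontine fibers before injecting the others.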